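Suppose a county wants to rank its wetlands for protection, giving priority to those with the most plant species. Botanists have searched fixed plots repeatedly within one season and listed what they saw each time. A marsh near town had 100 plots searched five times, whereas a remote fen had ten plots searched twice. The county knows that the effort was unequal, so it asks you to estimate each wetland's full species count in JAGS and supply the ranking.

A plant reaches these lists through two chance events. It occupies a plot with probability ψ, and is then noticed on a visit with probability p. Across S plots and J visits, it escapes entirely with probability [1 − ψ(1 − (1 − p)^J)]^S. Set both probabilities to 0.2, and it is missed about half the time in the fen but practically never in the marsh.

Data augmentation handles this by adding blank species records to an occupancy model and summing inclusion indicators to obtain richness, N. You might then rank only the wetlands whose fits converge. But in JAGS with a Beta(0.001, 1) inclusion prior, nearly complete inventories produce the worst R-hat for N, from over 1.5 to infinity, because their indicators mix very slowly. Sparse inventories tend to converge, with wide and often inflated answers. You could discard your best-known wetland and reward an overestimate. With other samplers or priors, check the traces to see whether this pattern holds.

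First, fit a pilot using that beta prior and normal priors with standard deviation about 2.25 for the logit-scale community means, which discourages enormous intervals.

Second, average our formula over each wetland's fitted community distributions. This matters most, because it tells you how to read everything else.

Third, where almost nothing escaped, start chains with different indicators, since sticking at the observed count resembles precision. Examine each trace of N and diagnose the hyperparameters separately. Report sticking that persists, because more iterations may not cure it. Where over about 15–20% escaped, tell the county that the count is too unreliable to rank.

Fourth, take the range from the lowest sampled N to the ceiling, and add blank records until its top tenth holds under 1% of draws. Alternatively, cap N at the known regional flora.

Fifth, see whether the ranking survives different priors and covariates, since missing predictors can produce confident underestimates. Inspect fitted detectability too: too heavy a lower tail inflates N, and too light a tail deflates it. Nearly undetectable plants can never be ruled out.

Finally, if the county could decide using recorded species alone, model that fixed list, which is faster.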